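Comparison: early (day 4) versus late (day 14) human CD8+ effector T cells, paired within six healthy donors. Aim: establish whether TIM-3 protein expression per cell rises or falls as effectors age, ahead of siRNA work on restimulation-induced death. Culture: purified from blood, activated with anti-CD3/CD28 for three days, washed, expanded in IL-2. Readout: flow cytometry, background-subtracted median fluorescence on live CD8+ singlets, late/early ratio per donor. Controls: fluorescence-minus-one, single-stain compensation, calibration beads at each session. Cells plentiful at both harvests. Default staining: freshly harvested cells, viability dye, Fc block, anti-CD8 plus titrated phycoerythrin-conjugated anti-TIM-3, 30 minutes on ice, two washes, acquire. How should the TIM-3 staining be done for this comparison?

I need the late/early ratio to reflect TIM-3 protein per cell, so I should check what else changes between days 4 and 14. The sessions are ten days apart, but calibration beads cover instrument drift. Pairing handles donor variation, and the viability dye excludes dead cells. Day 4 blasts will probably be larger and more autofluorescent, which a fluorescence-minus-one control at each harvest handles for background. Larger cells may also hold more protein, but that is a legitimate part of a per-cell measurement.

Next, can the antibody reach the same share of TIM-3 at both ages? On intact cells on ice, it sees only the surface. TIM-3 can also reside in intracellular compartments, and its surface level depends on trafficking and shedding, both of which respond to activation. My early cells are one day out of anti-CD3/CD28, while my late cells have had eleven days in IL-2. I have no grounds to assume that they distribute the protein alike.

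If late cells keep more of it inside, the default stain could show a fall while total protein holds steady or even rises. All six donors could agree and every listed control would pass. That would also mislead the siRNA work, since knockdown depletes both pools and I might wrongly conclude that late cells have little TIM-3 to lose.

So I need a permeabilised measurement. On its own it would hide how much receptor is available at the surface, which could matter for restimulation-induced death. Cells are plentiful, so parallel aliquots cost little. Fixation can alter the epitope and permeabilisation raises nonspecific binding, so the surface titration may not transfer, and I should not subtract one signal from the other to estimate the internal pool.

I will split each harvest after the viability dye, Fc block and anti-CD8. One aliquot gets the default surface stain, and the other is fixed, permeabilised and stained with the same phycoerythrin antibody for total TIM-3. Beforehand, I will titrate that antibody under permeabilised conditions against TIM-3-positive and TIM-3-negative cells. I will report both late/early ratios per donor, using the total stain to decide whether expression per cell rises or falls.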